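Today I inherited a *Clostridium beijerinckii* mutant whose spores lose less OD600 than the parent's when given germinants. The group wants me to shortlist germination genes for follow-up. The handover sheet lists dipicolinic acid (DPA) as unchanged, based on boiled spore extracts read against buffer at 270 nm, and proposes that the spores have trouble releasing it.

The whole shortlist depends on there being DPA to release. Spores lacking it may show only about half the usual OD drop even when they germinate. Their extracts can also absorb strongly without boiling, so the sheet settles nothing. I know of that background only in *C. difficile* and must test for it here.

Before choosing genes, I will take three separate spore crops per strain and pair every boiled aliquot with one held at 37°C, using an hour's incubation and about 2 × 10^7 spores in 1 ml. After spinning, I will log both A270 readings and subtract.

Terbium will decide the matter. Each supernatant (10 µl) goes into Tris-buffered saline (115 µl), with and without 800 µM terbium chloride, for 15 minutes. I will read at 270 nm excitation and 545 nm emission, checking spike recovery and linearity with same-buffer standards. Content per spore equals (boiled − unboiled concentration) × volume / count.

If DPA is missing, I will sporulate with 100 µg/ml DPA. Rescue would direct me toward synthesis genes, while failure would tentatively suggest uptake.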